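Saturating flashes of light are used to track photosynthetic efficiency in the same plants over days. In cold, brightly lit Arabidopsis, flashing more often than hourly can apparently depress that efficiency, possibly by overloading electron carriers while repair is slow. More generally, a step taken to obtain a reading from living material can change the quantity being read.

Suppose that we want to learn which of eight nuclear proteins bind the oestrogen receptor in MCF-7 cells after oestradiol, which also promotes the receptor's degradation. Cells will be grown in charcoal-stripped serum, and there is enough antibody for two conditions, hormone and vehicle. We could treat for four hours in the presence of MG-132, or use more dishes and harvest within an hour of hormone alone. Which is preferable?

The first option secures its signal by intervening in cells that are still assembling the complexes of interest. Like the flashes, the proteasome inhibitor would reach every sample, so its influence could not be separated from normal behaviour. Any interaction that it weakened might be scored as nonexistent.

This remains a suspicion for the receptor, prompted by limited evidence from another degraded protein. MG-132 preserves HMG CoA reductase and enhances recovery of one partner, Insig-1, while diminishing that of another, UBIAD1. Abundant bait and a successful positive control consequently do not validate a negative.

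Take the second option. Set the exact harvest from an inhibitor-free time course of receptor and known partners, tolerating some receptor loss, and express binding relative to precipitated receptor. If any of the eight has previously been dismissed using inhibited cells, retest it with and without MG-132 when antibody allows.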